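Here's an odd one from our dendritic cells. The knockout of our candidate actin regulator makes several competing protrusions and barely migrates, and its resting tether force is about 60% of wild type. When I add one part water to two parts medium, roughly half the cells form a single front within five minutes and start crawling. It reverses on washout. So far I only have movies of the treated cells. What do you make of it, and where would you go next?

The knockout may have too little membrane tension for one front to suppress its competitors, but the rescue doesn't show that swelling restores it. At unchanged bending stiffness, 60% of the tether force means only about 36% of the apparent tension. That could reflect weaker protrusion or weaker attachment between membrane and cortex. However, leukocytes have surface folds that can absorb a mild shock like yours with no lasting rise in tension, even when it starts low. This varies between cell types and labs, so check it in your dendritic cells.

The reversal is encouraging, but adding water also causes flow, dilutes salts and changes volume signalling. I'd go in this order.

- Film knockout and wild type with your dilution (about 200 mOsm), the same volume of medium, and the same volume of 300 mM mannitol. Rescue with water alone would implicate osmolarity rather than handling or dilution. Record ten minutes each of baseline, treatment and washout, keeping any chemokine constant. Score front number, speed and persistence blind in about 50 cells per condition from three independent cultures.
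- Measure tether forces in the same cells before and during treatment, tracking size and including an isotonic sham. If tension drives the rescue, force should rise towards wild type before a single front emerges, and rise less in nonresponders. It may well stay flat, so collect enough pairs to exclude a meaningful rise. If nonresponders are just below threshold, a series of 250, 200 and 150 mOsm should change the responding fraction.
- Deform the cells without swelling. Micropipette aspiration is the more direct test of tension, and extra protrusions should retract. Confinement under agarose is easier, but it also promotes dendritic cell migration in other ways.
- Try the converse by adding 50 to 100 mM sucrose to wild type and looking for extra fronts. Simple arrest tells you little, since shrinkage also impairs actin dynamics.

If rescue occurs without a force increase, the cells may be sensing changes in shape or membrane curvature as the folds open. Also look at contractility, because swelling can activate myosin through calcium entry or nuclear stretch and cPLA2. Imaging myosin at the rear and inhibiting cPLA2 would be good first tests.

Re-express your regulator to confirm that the phenotype is on target, then try constitutively active ezrin, where rescue would point to an attachment defect. Meanwhile, check your existing movies for whether all protrusions stall before one restarts, or one persists while the others retract. The latter fits restored competition better than a general reset.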